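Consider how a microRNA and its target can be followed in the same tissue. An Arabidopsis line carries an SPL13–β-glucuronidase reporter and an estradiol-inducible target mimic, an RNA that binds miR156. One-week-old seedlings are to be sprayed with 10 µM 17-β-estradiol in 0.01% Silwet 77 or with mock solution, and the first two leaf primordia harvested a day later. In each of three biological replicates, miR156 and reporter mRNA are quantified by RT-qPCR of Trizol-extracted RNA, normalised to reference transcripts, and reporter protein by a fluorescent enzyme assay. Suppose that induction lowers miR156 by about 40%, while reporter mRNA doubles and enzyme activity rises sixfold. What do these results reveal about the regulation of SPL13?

After spraying, a primordium cell takes up estradiol, transcribes the mimic over several hours, and gradually loses miR156 activity as the microRNA is sequestered and degraded. Trizol releases decoy-bound miR156, so RT-qPCR may count molecules that were inactive in the cell. The active pool could therefore have fallen by more than 40%. That limits claims about sensitivity to miR156 dose, but leaves the comparison of reporter mRNA with protein intact.

Timing also matters, because the stable enzyme accumulates while mRNA reflects the moment of harvest. To explain the gap, mRNA would need to have risen at least sixfold and then collapsed, which is unlikely with continuing induction. Ordinary lag in protein accumulation would instead understate the response. Wetting and handling are shared with the mock, and one day allows little developmental divergence.

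The results support repression of SPL13 by miR156 through both transcript abundance and translation. Relieving repression doubles the mRNA, consistent with reduced cleavage, and gives roughly threefold more enzyme activity per transcript, indicating that translational repression makes a substantial, probably larger, contribution. This is an inference from the reporter, and the 40% figure describes total miR156 rather than its active fraction.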